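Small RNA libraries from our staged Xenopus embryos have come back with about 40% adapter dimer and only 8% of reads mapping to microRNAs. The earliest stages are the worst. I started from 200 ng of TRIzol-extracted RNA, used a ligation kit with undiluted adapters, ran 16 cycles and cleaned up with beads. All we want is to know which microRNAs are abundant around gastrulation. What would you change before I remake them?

My best bet is too little microRNA for the amount of adapter. Early Xenopus embryos contain very little relative to their total RNA, so spare adapters ligate to each other, and beads separate the resulting dimers poorly.

I'd start with 1 µg of RNA if the kit allows, dilute both adapters about 1:4 and run 12 to 14 cycles. Then purify on a 6% native polyacrylamide gel. With standard Illumina-style kits, the microRNA band is around 140 to 150 bp and the dimer around 120 to 130 bp, but check your manual. Cut tightly, because maternal piRNAs run only slightly higher.

Yolk carryover can also inhibit ligation. Spin the TRIzol homogenate before adding chloroform, avoid the fat and pellet, and finish with a column that retains small RNAs.

Before remaking anything, plot your trimmed read lengths. A peak around 26 to 31 nt suggests piRNAs, while an unmapped peak at 22 nt suggests an analysis problem. Allow multimapping or align directly to mature microRNAs, since miR-427, which should dominate, comes from highly repeated loci and is easily discarded.

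You may already have your answer. If the gastrula libraries each contain a few hundred thousand microRNA reads and replicates agree, that is enough to identify the abundant ones, although ligation bias makes their ranking approximate.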